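A neuroanatomist would naturally assume that a Nissl stain reveals every neuron in a section. After high-dose gene delivery, however, some sensory neurons with the strongest transgene expression lose this stain, possibly because their protein synthesis is disturbed. A count restricted to stained cells omits them, and makes delivery look less efficient and less harmful.

Flow cytometrists make a similar assumption about CD11b, a surface marker of the brain's microglia. After developmental loss of the actin regulator Arp2/3, a subset carries much less of it. Nobody knows why, but conventional sorting may throw away the most changed cells. Both methods depend on a trait that the experiment itself alters.

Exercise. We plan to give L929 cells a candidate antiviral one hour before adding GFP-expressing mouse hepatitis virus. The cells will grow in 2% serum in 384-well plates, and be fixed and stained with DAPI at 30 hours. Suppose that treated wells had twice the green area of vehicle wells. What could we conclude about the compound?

Solution. The outcome is being read through a marker carried by the cells under attack, so severe harm may register as no signal at all. Infection corresponds to the gene delivery or deletion, and GFP to the vanishing stain or surface protein. The timing is particular to this system: fluorescence peaks around 20–24 hours, and then falls quickly as cells die. Vehicle wells could be full of attached, dark syncytia while a delayed infection still glows. We might reject a protective compound as one that worsens infection.

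Green area alone cannot decide. Locate syncytia in the DAPI channel by merging neighbouring nuclei and filtering the clusters by size. Check against hand-marked syncytia and equally crowded uninfected wells, and use uninfected, treated wells to exclude drug-induced clumping. Report syncytium count and area beside GFP area and cell number. If the compound protects, a repeat fixed by the vehicle wells' GFP peak should show less GFP and fusion, with cell number preserved.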